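An ultraviolet assay for S-nitrosoglutathione is meant to show how much of this nitric oxide donor has decomposed. With a thiol and enough selenite, absorbance falls and then climbs again as secondary products form. A late reading counts those products as surviving donor.

Reporter cytometry is meant to count cells expressing green fluorescent protein. The inhibitor trans-Ned 19 shines into the same detector, pushing negative cells over the threshold and producing a convincing dose response. In each assay, the treatment itself introduces a signal that passes for the target.

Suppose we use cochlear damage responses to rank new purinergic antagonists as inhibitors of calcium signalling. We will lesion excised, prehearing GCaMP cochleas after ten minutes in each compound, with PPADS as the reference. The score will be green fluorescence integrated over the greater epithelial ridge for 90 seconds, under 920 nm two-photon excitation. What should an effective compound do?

The score pools all the light that follows an intervention, so anything else that the intervention brightens will be counted too.

| Assay | Target | Other contributor |
|---|---|---|
| Absorbance | Donor | Secondary products |
| Cytometry | Reporter | Fluorescent inhibitor |
| Cochlea | GCaMP | Damaged epithelium |

An effective compound should lower the score, but so could one that only suppresses the tissue's optical change, which probably comes from ATP-driven cell shrinkage. The ranking could therefore reward the wrong activity. Unlike in cytometry, drug-treated negative samples are insufficient unless they are also injured.

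Epithelium without indicator can brighten for about a minute after ablation, and PPADS reduces this. A plausible time course and a successful reference drug thus cannot establish calcium. Ablate several indicator-negative littermates, matching age, turn, depth, power, gain and lesion size. Test each compound within a cochlea at a fresh site, in both genotypes. Credit it with inhibiting calcium only when the absolute reduction in expressing cells exceeds that in negative tissue.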